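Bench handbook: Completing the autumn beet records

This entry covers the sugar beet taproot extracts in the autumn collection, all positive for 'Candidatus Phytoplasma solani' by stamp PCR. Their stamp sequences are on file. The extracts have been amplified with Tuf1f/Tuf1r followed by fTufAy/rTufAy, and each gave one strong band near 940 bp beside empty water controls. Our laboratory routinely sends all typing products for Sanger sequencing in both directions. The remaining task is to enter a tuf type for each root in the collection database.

1. Match the gel lanes to the list of infected roots. In beet, the standard nested reaction sometimes leaves almost half of the samples with little or no product. Such samples need fusAF1/tufBR1 followed by fusAF2/tufBR1. Here every root has a strong band, so there is nothing to recover, and the usual workflow applies.

2. Purify the existing products. Leftover primers and nucleotides interfere with sequencing. Save a portion of each product in case a read has to be repeated.

3. Submit them for sequencing with fTufAy and rTufAy as usual. Laboratories that type by digestion need TaiI in addition to HpaII to avoid scoring tuf-d as tuf-b. A sequence already makes that distinction, so this collection needs no digests.

4. Inspect the traces and assemble a consensus for each root. The types differ at very few positions, which means that one doubtful base can change an assignment. Repeat any read that is unclear at a distinguishing position.

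5. Align the consensus sequences with tuf-a, tuf-b1, tuf-b2 and tuf-d references. Trim longer references to the fTufAy/rTufAy region so that the same stretch is compared throughout, and assign each root to the type it matches.

6. Compare each assignment with the stamp record, since an unexpected pairing can reveal a labelling or reading error. Tuf-d is known to occur with STOL, so recheck it if it appears with another genotype. Look closely for tuf-b2 when a tuf-b root has a stamp sequence in the nettle-associated tuf-a cluster. These associations rest on limited evidence, so settle disagreements by checking labels and resequencing.

7. Enter the types and note that the standard primers amplified the whole collection. This tells later users that amplification failure removed no roots from the reported proportions.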